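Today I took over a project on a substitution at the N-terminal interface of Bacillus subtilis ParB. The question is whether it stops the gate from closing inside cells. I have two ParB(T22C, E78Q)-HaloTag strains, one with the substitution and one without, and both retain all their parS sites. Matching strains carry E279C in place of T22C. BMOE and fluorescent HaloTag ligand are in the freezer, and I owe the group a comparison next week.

The usual approach is to cross-link with BMOE and compare dimer fractions, and its flaw is that it says little about chromosome association. Normal ParB can be localized with an open gate, while E78Q closes largely without parS. That would matter if I had been asked about loading. My question is whether the gate closes, which is what this cross-link reports, and the E78Q parent should give a strong band against which to see a loss. I can go ahead as usual.

1. I will grow all four strains to the same density in the same medium, with independent cultures on three days.

2. I will chill the cells and treat them with 0.5 mM BMOE for 15 minutes on ice. A portion of each culture will receive solvent alone to reveal any dimer that forms without the reagent.

3. I will quench the reaction before lysis, label with HaloTag ligand and separate the proteins by SDS-PAGE.

4. After scanning below saturation and subtracting background, I will divide the sum of all dimer bands by the total ParB signal in each lane. Any internally cross-linked protein counts as monomer.

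5. I will check the E279C strains. This C-terminal reporter should cross-link whether the gate is open or closed, so it tells me that the chemistry worked and the protein still dimerizes. I will also compare total ParB levels and look for degradation.

6. I will calculate the difference in T22C dimer fraction between the substituted strain and its parent for each day, then report the mean and its uncertainty.

If the T22C dimer falls while E279C holds steady, that supports impaired gate closure, provided the substitution does not simply displace the reporter cysteine. If both fall, I will check the chemistry and protein integrity first. I will state the conclusion as one about gate conformation in the E78Q background.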